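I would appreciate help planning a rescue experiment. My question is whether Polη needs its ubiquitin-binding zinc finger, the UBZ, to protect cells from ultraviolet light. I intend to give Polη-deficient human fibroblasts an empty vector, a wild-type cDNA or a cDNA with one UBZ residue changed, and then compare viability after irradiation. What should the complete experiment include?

Above all, disable the UBZ a second way, by adding Polη residues 1–511 with an artificial C-terminal nuclear localization signal. In this system a point mutant can rescue much worse than that truncation, which has no UBZ at all. Your present panel could therefore miss substantial UBZ-independent rescue.

1. Check abundance and localization, and match expression and localization signals so that the constructs can be compared fairly.

2. Measure chromatin association, which can be poor for point mutants. Harvest 3 hours after 15 J/m² UVC and extract with 0.5% NP-40 and 150 mM KCl. Digest the pellet with 2.5 U micrococcal nuclease for 10 minutes at room temperature, then immunoblot what is released.

3. Include full-length Polη mutated in the PCNA-binding motif PIP2. The truncation loses this motif too, fails to form foci with PCNA and promotes PCNA ubiquitination less well. PIP2 mutants reach chromatin without forming foci, so microscopy cannot replace step 2.

4. Combine alanine substitutions in PIP1, PIP2 and PIP3 to test redundancy. Full-length single and double mutants can rescue normally while the triple is impaired. The truncation with PIP1 and PIP3 mutated is worse still, so the missing tail supplies something beyond PIP2, though not necessarily through the UBZ.

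5. Measure UV survival side by side. The pattern is known in immortalized XP2SASV3 cells, with viability read after 4 days in 1 mM caffeine. Do not assume it for other substitutions or native expression levels.

6. Interpret the designs together. Full rescue by the point mutant shows that the changed residue is dispensable in this assay. If both fail and the truncation retains polymerase activity, the domain is probably needed. If only the truncation rescues, report a construct-dependent requirement, and try a UBZ-only deletion or another substitution before calling ubiquitin binding essential or dispensable.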